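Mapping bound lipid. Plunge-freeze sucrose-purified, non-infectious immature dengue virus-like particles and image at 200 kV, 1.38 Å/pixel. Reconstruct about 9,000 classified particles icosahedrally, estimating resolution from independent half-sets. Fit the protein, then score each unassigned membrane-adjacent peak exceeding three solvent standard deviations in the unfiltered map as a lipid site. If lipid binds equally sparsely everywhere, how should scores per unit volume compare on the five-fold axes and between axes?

My starting thought is that uniformly sparse lipid should give the same weak average density everywhere, since symmetry averaging preserves the mean. But I am counting peaks above a threshold, so I also need the noise to be the same everywhere.

At a general position, icosahedral reconstruction averages 60 different locations in each particle. On a five-fold axis, five of the symmetry operations map the point onto itself, leaving only 12 different locations. The noise variance there is therefore about five times higher, and its standard deviation about 2.2 times higher.

My threshold comes from solvent that lies almost entirely off the axes. Three solvent standard deviations is then only about 1.3 local standard deviations on a five-fold axis. For Gaussian noise, roughly 9% of on-axis voxels would pass, against 0.13% elsewhere, a ratio of 60 to 70. That is not an exact ratio for peak counts, because neighbouring voxels are correlated, and it will be diluted if I count within a wide cylinder. The excess occupies a narrow column about one resolution element across. Still, it is large, and an unfiltered map retains the high-frequency noise that produces such peaks.

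Would more particles or a good half-set resolution protect me? More particles lower the noise and my threshold together, leaving the ratio intact, and a global resolution estimate does not validate individual peaks.

I therefore expect many more scored sites per unit volume on the five-fold axes, even with no lipid preference at all, and smaller excesses on the three-fold and two-fold axes. I would threshold against local noise from the half-map difference, require peaks to recur in both halves at that local threshold, and run the same scoring along the axes in empty solvent. Surviving candidates should then be checked by symmetry expansion and local refinement without imposed symmetry before I call them lipid.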